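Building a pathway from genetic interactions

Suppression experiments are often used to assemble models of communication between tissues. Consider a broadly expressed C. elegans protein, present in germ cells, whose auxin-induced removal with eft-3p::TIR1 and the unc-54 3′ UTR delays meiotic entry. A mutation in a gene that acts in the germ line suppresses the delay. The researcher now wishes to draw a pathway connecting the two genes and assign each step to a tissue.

The tempting diagram runs from soma to germ line, but suppression does not locate the depleted protein's action. Neither does this driver, which can strongly deplete germ cells as well as soma. Both genes could therefore act in the same cell. Germline depletion is not seen consistently across laboratories and should be tested for the protein at hand.

Before drawing the arrow, quantify tagged protein in marker-identified germ cells under the conditions used for suppression. Average about three distal regions at the gonad's middle plane. Subtract the signal of untagged animals carrying driver and marker, then divide by the similarly corrected signal of tagged animals without TIR1. Measure untreated driver strains too, as they may already have lost protein.

Next, compare sun-1p::TIR1 with single-tissue drivers such as lim-7p::TIR1 and ges-1p::TIR1, measuring germline protein in each. Repeat the suppression test with whichever reproduces the delay. Draw an arrow between tissues only if somatic depletion causes the delay while germline protein persists. If germline depletion causes it, include a germline role. Without these measurements, leave the tissue unassigned.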